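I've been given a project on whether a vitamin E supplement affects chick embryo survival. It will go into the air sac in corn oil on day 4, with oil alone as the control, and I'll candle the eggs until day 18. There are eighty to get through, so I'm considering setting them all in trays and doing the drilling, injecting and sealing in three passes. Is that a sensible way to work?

Three passes would leave dosed eggs standing for many minutes. With DMSO in the air sac, experience says that this kills additional early chick embryos. I don't have that knowledge for corn oil, but the harm might come from posture and pooled liquid, so a different vehicle doesn't let me assume I'm safe. I'll prepare hot wax and a flat rack, then take each egg through drilling, dosing and sealing, and put it on its side before lifting the next. Both groups will incubate lying down, with turning, before and after treatment.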